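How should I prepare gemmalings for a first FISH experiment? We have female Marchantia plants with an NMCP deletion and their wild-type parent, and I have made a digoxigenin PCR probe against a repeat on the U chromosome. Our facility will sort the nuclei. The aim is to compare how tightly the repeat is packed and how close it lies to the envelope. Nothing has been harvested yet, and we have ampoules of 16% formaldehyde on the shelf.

Start by fixing both lines in 0.1% formaldehyde. The stock needed equals final volume × target concentration / stock concentration, which for 40 mL is 250 µL from your ampoules. Routine, stronger fixation can erase a repeat's signal in NMCP mutants while the parent hybridizes well, so rehearsing on spare wild-type plants would give false reassurance.

This starting value rests on qualitative evidence from a male repeat, and your U probe needs its own check. Divide each line among 0.1%, 0.3% and 1%, and vacuum infiltrate for half an hour at the same temperature. On every slide, find intact nuclei by DAPI first and then count how many carry signal, including faint clouds. Adopt a single dose with good outlines and high, similar detection in both lines.

Make sure light fixation preserves the parent's usual pattern, and photograph nuclei before and after hybridization to catch swelling or distortion peculiar to the mutant. Then measure volume and distance to the edge at your chosen dose, giving the fraction detected for each line.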